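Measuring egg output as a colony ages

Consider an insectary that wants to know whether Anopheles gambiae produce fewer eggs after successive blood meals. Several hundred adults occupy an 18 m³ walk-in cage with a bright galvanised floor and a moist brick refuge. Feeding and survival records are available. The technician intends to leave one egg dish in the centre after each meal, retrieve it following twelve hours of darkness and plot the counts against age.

Such a plot could show poor fecundity where females had simply laid elsewhere. In a large unlit cage, eggs often end up on reflective flooring, which is thought to resemble water.

The essential precaution is to illuminate the dish faintly for the whole dark period. Two to three days after feeding, cover a saturated sponge with filter paper in a 16 cm dish. Stand it beside the refuge before dusk. Direct a cool lamp onto it, using the least light that makes it visible and sparing the surrounding metal. General twilight is no substitute, since it does not single out the target. Maintain the normal room cycle and connect the lamp to a permanently live socket.

Next morning, withdraw the dish, extinguish the lamp and examine the floor. Counts from previously cleaned patches, scaled to the full floor area, estimate what the dish missed.

Support for this practice is limited to one facility's rearing experience. Before the ageing series begins, compare the share of eggs reaching lit and unlit dishes, then hold the chosen setting constant.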